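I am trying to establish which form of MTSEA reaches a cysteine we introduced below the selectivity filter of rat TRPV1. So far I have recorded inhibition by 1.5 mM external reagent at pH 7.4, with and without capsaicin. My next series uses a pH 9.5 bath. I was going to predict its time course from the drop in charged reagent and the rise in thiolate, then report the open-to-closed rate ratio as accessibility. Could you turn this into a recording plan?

The most valuable addition is a much lower dose. At 1.5 mM, modification may be nearly saturated, with reagent apparently waiting for a slow change that exposes the cysteine. Both of your corrections would then mislead, since losing reagent costs little speed and gaining thiolate adds little. Work from τ ≈ τmin(1 + K/C), where τmin is the shortest time constant, C is active reagent concentration and K gives half the maximal rate.

1. Record at 1.5 and 0.075 mM at each pH. Dilution at fixed pH separates saturation from changes in chemistry.
2. For the first alkaline run at 1.5 mM, provisionally budget for twofold slowing. Allow cumulative exposure of four to five of those longer time constants, and continue if there is no plateau. Dilute runs may take much longer.
3. Interleave reagent and reagent-free sweeps to correct for rundown. Read inhibition after washout to exclude reversible block, and put cysteine in the pipette to scavenge MTSEA crossing the membrane.
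4. Measure each final solution's pH and calculate the charged fraction as 1/(1 + 10^(pH − 8.5)). The remainder is neutral. Relative to pH 7.4, the charged form falls tenfold at 9.5 but thirtyfold at 10.0.
5. For each gating state, plot τ against 1/C separately for both forms, leaving the intercept free. The intercept estimates τmin, and slope divided by intercept estimates K.
6. Favor the form that puts every condition on one rising line. Check rank order too, since the most dilute point can dominate the fit.
7. Before reporting accessibility, dilute until open and closed rates both respond to concentration. Confirm that their ratio holds, then compare it with the change in open probability.

If the intercept is negligible, use bimolecular scaling. If neither form fits, examine cysteine ionization, reagent hydrolysis and pH-dependent gating. Support for saturation is narrow and the conformational explanation is unproven, so measure both parameters at your own site.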